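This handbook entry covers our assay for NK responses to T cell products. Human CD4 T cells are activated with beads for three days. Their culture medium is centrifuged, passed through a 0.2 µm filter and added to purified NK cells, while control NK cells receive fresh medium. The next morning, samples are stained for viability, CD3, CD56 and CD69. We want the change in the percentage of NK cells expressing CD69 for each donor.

Use the conventional CD3-negative, CD56-positive gate. It becomes unreliable when NK cells are cultured in contact with activated T cells, where they can take on CD3 and appear CD4-dim. Those experiments require labelling the NK cells with a tracking dye before mixing. Here they receive only filtered medium, so that contact never occurs and no dye is needed.

1. Record the purity of the NK preparation, because other cells could respond to the medium and influence the result.
2. Harvest and stain treated and control wells together, so that handling does not create a difference between them.
3. Select live singlets, since dead cells bind antibodies nonspecifically and doublets combine the signals of two cells.
4. Select CD56-positive, CD3-negative events with the same boundaries in both conditions. Excluding CD3 removes residual T cells, some of which express CD56.
5. Set the CD69 threshold with a fluorescence-minus-one control, which accounts for spread from the other channels.
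6. Subtract each donor's control percentage from the treated percentage, because baseline activation varies between people.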